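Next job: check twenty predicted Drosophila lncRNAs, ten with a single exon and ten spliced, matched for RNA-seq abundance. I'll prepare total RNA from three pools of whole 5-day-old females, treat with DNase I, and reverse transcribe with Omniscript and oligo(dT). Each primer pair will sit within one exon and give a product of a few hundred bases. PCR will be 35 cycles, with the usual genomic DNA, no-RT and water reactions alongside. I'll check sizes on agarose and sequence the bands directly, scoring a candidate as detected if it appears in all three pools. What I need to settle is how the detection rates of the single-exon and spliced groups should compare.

From the transcript's point of view, little changes between the living fly and the tube, provided the flies are frozen or homogenised promptly. Lysis stops processing and decay, and both classes then undergo the same handling. During reverse transcription, the molecule needs somewhere for oligo(dT) to bind. Single-exon lncRNAs might more often lack a poly(A) tail, but several of the ten would have to escape priming almost entirely to open a convincing gap. That is unlikely, since many are polyadenylated, internal A-rich stretches also prime, and 35 cycles can reveal even inefficiently copied RNA.

During PCR, a cDNA amplified within one exon looks exactly like surviving genomic DNA, which could produce false detections. However, this applies equally to both groups, DNase removes most of it, and enough to give consistent bands should also appear in the no-RT reactions. The polymerase never encounters a splice junction, so splicing confers no advantage.

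With abundance matched, the two groups should be detected at similar rates, probably both high if the RNA-seq reflects expression in adult females. A difference of one or two candidates would mean little. A sequence-confirmed band with clean controls establishes transcription of that region, though not its strand, splicing or independence from a neighbouring gene.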